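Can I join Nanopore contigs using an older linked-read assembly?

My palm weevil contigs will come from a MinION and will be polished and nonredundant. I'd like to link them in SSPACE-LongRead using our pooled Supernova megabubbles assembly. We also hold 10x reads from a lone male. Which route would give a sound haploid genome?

Use the male. Whichever instrument supplies your clean contigs, that pooled guide remains full of alternative haplotypes. SSPACE-LongRead with such a guide is known to give false copies of most BUSCO genes in one weevil species, though your proportion could differ.

Export his assembly as pseudohap2 and make one pseudo-haplotype your genome. Test it for lingering allelic copies by looking for repeated BUSCOs, coverage at half the norm, and more sequence than his k-mer estimate predicts. Clear any with Purge Haplotigs and retest. If you scaffold afterwards, retest before accepting the joins.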